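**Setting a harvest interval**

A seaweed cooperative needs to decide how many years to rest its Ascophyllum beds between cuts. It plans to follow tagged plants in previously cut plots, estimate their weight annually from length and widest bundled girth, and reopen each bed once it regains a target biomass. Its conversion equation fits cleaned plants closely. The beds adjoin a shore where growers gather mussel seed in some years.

This plan could reopen beds too early. Mussels lodging in the canopy increase the widest girth, imitating recovery, while unpicking their threads breaks the regrowth. Base the decision on length, L, and circumference 2–3 cm above the holdfast, c, which remains measurable in fouled years. Recalibrate with about 200 off-plot plants, measured before cutting and weighed clean, using ln(mass) = a + b ln(L × c). Accept the looser fit, and compare bias-corrected plot totals with a target estimated the same way. Record fouling too, since its effect is poorly documented.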